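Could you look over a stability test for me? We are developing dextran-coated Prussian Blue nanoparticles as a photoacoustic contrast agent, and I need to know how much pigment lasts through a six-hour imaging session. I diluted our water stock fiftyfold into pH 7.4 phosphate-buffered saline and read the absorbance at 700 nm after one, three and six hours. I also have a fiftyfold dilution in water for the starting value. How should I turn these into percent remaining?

Plan a repeat with a new starting value. Blank with the saline, add stock, mix, and read within a minute. For each replicate, percent remaining is 100 × later absorbance / that first saline reading, all at 700 nm.

Your water value would exaggerate the loss. Within seconds at pH 7.4, the Prussian Blue band moves to shorter wavelengths and weakens by roughly a fifth. Acid reverses this change, and the particles are still intact, since decomposition takes hours. Dextran-coated particles may drop by a different amount, so measure the reference instead of adjusting your old numbers.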